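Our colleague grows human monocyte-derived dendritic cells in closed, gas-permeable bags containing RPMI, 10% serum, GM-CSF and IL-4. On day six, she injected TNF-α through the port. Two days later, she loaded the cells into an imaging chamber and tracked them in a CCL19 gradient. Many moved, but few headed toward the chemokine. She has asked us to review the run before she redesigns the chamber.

Change the maturation step before changing the chamber. Injecting TNF-α left IL-4 in the bag, and IL-4 opposes the TNF-α-driven rise in CCR7, the receptor for CCL19. Cells short of that receptor can move well yet steer poorly, whatever instrument watches them. Exchanging part of the bag's volume is unlikely to help enough, since even 1 ng/mL IL-4 is inhibitory.

Next time, drain all the cells, centrifuge them and discard the supernatant. Give them two or three large washes in cytokine-free RPMI. Transfer them to a new bag containing RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and image after 48 hours. They will remain viable dendritic cells over that time without IL-4.

The evidence for this is limited and donors vary, so run a companion bag from the same donor with IL-4 retained, plus an immature sample. Stain for CCR7, CD25 and CD83, because CD83 alone can hide incomplete maturation. Track each preparation without chemokine too, as IL-4 can increase background migration.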